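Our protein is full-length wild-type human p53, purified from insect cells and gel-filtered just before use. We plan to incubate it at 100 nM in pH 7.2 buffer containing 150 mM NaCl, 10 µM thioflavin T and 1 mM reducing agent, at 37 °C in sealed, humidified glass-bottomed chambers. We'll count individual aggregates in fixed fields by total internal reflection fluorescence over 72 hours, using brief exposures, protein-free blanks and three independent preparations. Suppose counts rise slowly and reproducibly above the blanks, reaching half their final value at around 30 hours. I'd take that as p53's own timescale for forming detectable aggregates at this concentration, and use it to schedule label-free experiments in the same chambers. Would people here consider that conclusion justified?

Your reading needs the spots to be protein aggregates, their appearance to track formation, and the process to run at the same pace without dye. The blanks address dye particles and background, gel filtration limits starting seeds, and sealing and brief exposures limit evaporation and photodamage. Three preparations establish reproducibility, though they would share any systematic bias.

TIRF sees only material near the glass, so your 30 hours could include transport, adsorption and surface nucleation. That makes it specific to the chamber, but since you will use the same chambers, it need not upset your schedule.

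The thioflavin T is what won't carry over, and nothing you describe establishes that it is passive. At 10 µM, it is in hundredfold excess over p53. It reports by binding aggregates, and a ligand that prefers an assembled state also stabilizes that state. At only 100 nM protein, where small assemblies may readily dissociate, this could change how quickly they survive and grow. Binding to partly unfolded p53 could also speed or slow assembly. Protein-free blanks cannot reveal either effect.

Moreover, p53's core domain is only marginally stable at 37 °C, so weakly staining aggregates could form early and brighten as they mature. A label-free method might detect them well before your counts rise. Neither effect is demonstrated here, but either could make you sample at the wrong times.

I would therefore read 30 hours as the half-time, relative to the 72-hour count, for dye-positive objects appearing at the glass with thioflavin T present. Before scheduling around it, incubate parallel chambers without dye, stain each briefly at a different time, and compare counts with continuously stained chambers of the same age. Even if they agree, include the first few hours in your initial label-free run.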